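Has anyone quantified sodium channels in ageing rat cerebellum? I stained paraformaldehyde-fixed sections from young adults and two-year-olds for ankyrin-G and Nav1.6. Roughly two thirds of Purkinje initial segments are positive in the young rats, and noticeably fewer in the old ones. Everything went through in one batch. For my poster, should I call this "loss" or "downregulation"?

Blank segments arise when the channel is absent or when fixation and weak antibody signal hide it. Your low young-adult count suggests the latter, which can affect groups unequally within one batch. Neither word is justified until you restain, as the difference could disappear. Prepare new tissue with 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, and a stronger antibody. Count within Kv1.2-labelled pinceaux, since ankyrin-G clutters the granule layer. This advice rests on limited mouse evidence, so verify pinceaux at both ages and near-complete labelling in young rats.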